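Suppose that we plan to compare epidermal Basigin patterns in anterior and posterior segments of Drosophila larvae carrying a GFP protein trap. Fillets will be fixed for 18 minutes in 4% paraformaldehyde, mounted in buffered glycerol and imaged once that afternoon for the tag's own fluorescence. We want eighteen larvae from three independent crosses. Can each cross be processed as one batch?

Bleaching from repeated imaging is little concern, since each fillet is imaged once. Batching does, however, commit us to detecting a protein after crosslinking, which can shut a probe out and make its target appear scarce. A comparable obstruction lets abundant HIV envelope protein stain faintly when a sugar chain overhangs the antibody's site.

With rat anti-Basigin, fixing first leaves epidermis dark despite bright neuromuscular junctions, perhaps for a related reason. That experiment must allow 15 minutes of live labelling per fillet, with Tween-20 replacing Triton X-100 afterwards. Masking, though, requires a probe that has to bind. Here the light comes from within the tagged protein, and GFP remains fluorescent after brief fixation.

The batches can go ahead. Assign one cross to each of three sessions, dissect six larvae, and fix, rinse and mount as planned. Image both regions at the same settings, and compare them within each larva.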